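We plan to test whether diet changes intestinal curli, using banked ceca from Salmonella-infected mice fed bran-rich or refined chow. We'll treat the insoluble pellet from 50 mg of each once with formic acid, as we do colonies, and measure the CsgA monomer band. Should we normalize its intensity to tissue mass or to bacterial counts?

Before choosing a denominator, notice that your signal depends on a chemical working its way through packed material, which may differ between groups. The least penetrable samples tend to read lowest. In fungal magnetic resonance, a signal-boosting radical can fail until it is ground into the mycelium, probably because soaking doesn't bring it near the dense wall polymers.

Gut curli can likewise resist one acid treatment and stay in the well, perhaps shielded by debris. If bran adds protection, which is only my suspicion, you could mistake poor recovery for dietary suppression.

Put every sample through three cycles of fresh 90% formic acid (500 µL), freezing (−80°C, one hour) and lyophilization (24 hours) to release monomer and dimer. For each diet, compare zero, one and three cycles, since three aren't known to give complete recovery. Load equal tissue equivalents, report counts alongside, and treat intensities as rough. Include the wells in every transfer, and give well-only samples more cycles instead of entering zeros.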